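No rise in scattered light, so no filaments: that is the easy misreading of an actin-like protein from a salt-loving microbe. Spin the sample hard and assembled protein collects at the bottom of the tube. To scatter detectably, its filaments probably have to gather into bundles as well.

Cell biologists face a similar trap with ATP7A, a protein that pumps copper. Staining reveals it when it is packed into one compartment of the cell. Variants that drift elsewhere fade into the background, and can be pronounced destroyed while present in normal amounts.

Both methods ask more of their target than that it exist, and both therefore undercount. The habit of spotting this travels well.

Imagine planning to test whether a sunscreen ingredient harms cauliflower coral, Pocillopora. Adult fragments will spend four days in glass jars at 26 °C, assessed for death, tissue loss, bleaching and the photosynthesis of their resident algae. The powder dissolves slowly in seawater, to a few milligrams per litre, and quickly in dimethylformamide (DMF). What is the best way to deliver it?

The quick route is to use DMF and confirm that corals given solvent alone seem fine. But just as the proteins had to bunch together to be seen, distress here has to turn into damage. Short of that, an irritating solvent will be passed as harmless.

Another coral, Montipora digitata, gives grounds for suspicion. It can push out its digestive threads at DMF doses under the customary limit of 100 microlitres per litre, though all four standard measures show no clear effect at fifteen times the limit. Nobody knows why, and the evidence is from a single clone, so Pocillopora may differ.

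The slow route avoids the question. Stir surplus powder in seawater for at least two days at test temperature, leave it for an hour, and pipette out the middle 80%, avoiding particles. Dilute this stock and measure the concentrations. Where DMF is unavoidable, aim for 6 microlitres per litre or less, and use a stereomicroscope to compare thread ejection with that in plain seawater.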